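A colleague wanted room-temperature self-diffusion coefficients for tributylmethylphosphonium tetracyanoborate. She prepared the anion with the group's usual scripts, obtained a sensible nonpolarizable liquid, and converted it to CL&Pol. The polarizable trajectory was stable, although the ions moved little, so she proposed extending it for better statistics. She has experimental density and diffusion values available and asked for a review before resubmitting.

Buried atoms are weakly constrained by potential fitting, which may explain why CHELPG charges can make tetracyanoborate aggregate once polarized, slowing diffusion roughly four to seven times. Longer sampling won't repair that. She should compute atomic dipole moment corrected Hirshfeld (ADCH) charges in Multiwfn, symmetrize them to total −1, and rebuild the Drudes from those values. After confirming that Lennard-Jones scaling touches only cation–anion pairs, she should rerun with everything else unchanged. Experience with this fix is limited, so acceptance requires fewer close anion contacts and agreement with both measured properties.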